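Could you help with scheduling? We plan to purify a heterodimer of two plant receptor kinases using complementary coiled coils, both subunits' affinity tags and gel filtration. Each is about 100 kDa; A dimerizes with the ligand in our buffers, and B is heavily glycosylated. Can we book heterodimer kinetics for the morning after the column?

That timetable lets elution position establish identity, and anything moving alike will be counted as your target. Synuclein fibrils get overcounted on sucrose gradients because non-fibrous clusters can reach the same layer.

I suspect AA could accompany AB, dragging your rate towards its own. Limited evidence from EGFR/HER2 shows that your purification scheme can leave about half homodimer, though nobody knows how.

So book a composition measurement first. Get the A:B molar ratio, R, by quantitative mass spectrometry; with only AA and AB present, the heterodimer fraction is 2/(R + 1). Add a session assaying AA so that you can subtract its share. Allow time to find a selective mutation, too. Replacing EGFR's dimerization arm breaks its homodimer while sparing HER2 pairing, but your kinases need their own equivalent.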